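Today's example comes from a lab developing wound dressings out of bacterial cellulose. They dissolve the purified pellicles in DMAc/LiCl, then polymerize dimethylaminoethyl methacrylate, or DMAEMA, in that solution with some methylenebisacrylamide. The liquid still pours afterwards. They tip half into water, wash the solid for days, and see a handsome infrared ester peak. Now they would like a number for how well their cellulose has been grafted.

That peak may mostly represent separate beads of crosslinked polymer. Water closes the cellulose around them, and washing cannot dissolve them. Fortunately, at roughly 30 µm, they spin out. Take the remaining liquid, dilute it fivefold with DMAc/LiCl, and centrifuge for ten minutes at about 1,450 × g. Pass the supernatant through a 10–16 µm sinter. Only now do you precipitate in water, wash, dry and report I(1724 cm⁻¹)/I(897 cm⁻¹) as a relative index. Skipping this can inflate it tenfold or more. Evidence across cellulose sources is thin, so compare your two halves.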